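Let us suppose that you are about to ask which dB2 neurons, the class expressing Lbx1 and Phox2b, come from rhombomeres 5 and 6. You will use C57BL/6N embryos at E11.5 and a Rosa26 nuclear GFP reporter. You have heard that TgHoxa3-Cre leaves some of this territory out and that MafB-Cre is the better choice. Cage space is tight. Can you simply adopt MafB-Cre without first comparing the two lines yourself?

Yes. With that background, reporter and stage, MafB-Cre recombines all of r6 and TgHoxa3-Cre does not. For dB2 neurons, the difference amounts to a whole population. TgHoxa3-Cre leaves the group beside the nucleus ambiguus unlabeled, and spares it when driving a conditional Lbx1 frameshift. Use MafB-Cre with the same mutation and no recognizable group remains, and the pups die within roughly two hours. Had you relied on TgHoxa3-Cre, you could have dismissed both the neurons and their segments.

So make the MafB-Cre cross, stain for Lbx1 and Phox2b, and score the labeled fraction in each embryo. Include Hoxb4 on those sections to show where r6 meets r7.

Keep the choice of driver separate from a precise claim about birthplace. The odds favor caudal r6 as the source of the extra neurons, but naming it requires you to exclude recombination in r7 and later Cre expression. If you someday change reporter, background, stage or lineage, map coverage before extensive breeding. For the experiment in front of you, give the cages to MafB-Cre.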